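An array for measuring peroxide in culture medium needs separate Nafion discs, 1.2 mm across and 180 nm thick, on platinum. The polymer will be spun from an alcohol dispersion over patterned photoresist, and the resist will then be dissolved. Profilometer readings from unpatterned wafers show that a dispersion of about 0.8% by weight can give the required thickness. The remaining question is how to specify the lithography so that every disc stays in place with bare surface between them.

Specify resist 15–20 µm thick, roughly a hundred times the dry film. The reasoning follows from how the measured 180 nm comes to be there.

A profilometer sees only what remains after evaporation. If a liquid layer of depth H contains a solids volume fraction f, it leaves a dry thickness d = fH. Nafion is denser than isopropanol, so 0.8% by weight is only about 0.3% by volume. Therefore H = d/f = 180 nm / 0.003, or about 60 µm.

Now picture a level liquid surface falling towards a wall of height h. When the wall emerges, the solids fraction is roughly d/h. With 1.8 µm resist, the apparently safe tenfold margin, that fraction is around 10%, and most of the solvent has gone. The thickened coating is more likely to persist as a sheet that tears or pulls discs away. With 18 µm resist, it is around 1%, so the dispersion can still flow and divide between wells. The wall need not exceed the initial liquid depth, provided that it emerges early enough.

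The procedure follows.

1. Open the disc pattern in 15–20 µm of a resist such as AZ 4620, starting on a coupon with the smallest discs.
2. Combine one part 5% Nafion with five parts isopropanol.
3. Spin for 3–10 seconds at 750–1000 rpm.
4. Bond the film by convection baking at 120 °C for 20 minutes.
5. Establish the solvent, soak time and agitation needed to lift off the baked resist.
6. Remeasure thickness within the discs, since wells may hold more than unpatterned wafers, and tune speed or dilution.
7. Check for rims and count absent or connected discs. Address bridging first by depositing less.

This model is only a plausible explanation of one laboratory's experience. It sets no proven minimum height, and discs much smaller than a millimetre need their own checks.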